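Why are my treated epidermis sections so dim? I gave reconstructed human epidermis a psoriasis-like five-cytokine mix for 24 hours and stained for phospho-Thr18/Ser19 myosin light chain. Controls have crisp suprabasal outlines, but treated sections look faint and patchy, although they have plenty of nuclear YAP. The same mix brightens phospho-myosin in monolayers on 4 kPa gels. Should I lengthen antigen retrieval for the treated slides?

Keep retrieval identical, because dimming is the expected response. These cytokines lower myosin phosphorylation in layered epidermis while raising it in monolayers, including those on soft gels. YAP enters nuclei and junctions break down either way, so neither promises a brighter stain.

Subtract background, average intensity across the epidermis, and compare with untreated sections stained alongside. Confirm stimulation through IL-8 or CCL20 induction. If that is present and parallel monolayers brighten, report the decrease. Support for this reversal is mostly staining in a single line, so repeat it in independent cultures.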